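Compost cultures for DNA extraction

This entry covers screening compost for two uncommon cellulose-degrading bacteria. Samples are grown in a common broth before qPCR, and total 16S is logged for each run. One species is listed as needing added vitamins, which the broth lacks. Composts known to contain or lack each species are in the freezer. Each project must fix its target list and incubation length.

Neither total growth nor pure-culture requirements reliably predict how one species behaves in a mixture.

1. Keep both targets initially, because compost or neighboring organisms might supply missing nutrients.
2. Incubate known positives and negatives separately, since negatives reveal background signal.
3. Sample from zero until well past the 16S plateau, because minority species can peak later.
4. Plot each species' qPCR results by known status, because pooling can conceal a rise in a few positives.
5. Retain targets that rise above background and harvest when they are jointly highest, so that late growers are detected.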